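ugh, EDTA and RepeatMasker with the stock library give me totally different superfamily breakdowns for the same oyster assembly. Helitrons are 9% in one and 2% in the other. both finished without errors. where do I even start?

Start with the libraries. The stock one covers most molluscs poorly, so it undercounts, while EDTA's structural Helitron search is prone to false positives. Assuming EDTA gave the 9%, either could be responsible, as oysters really are Helitron-rich.

Check which species setting RepeatMasker used, then rerun it with EDTA's library via -lib. If you get near 9%, the library explains the gap. Otherwise, look at EDTA's structure-only calls and how the totals were summed.

Next, take the ten Helitron families covering the most sequence and align about 20 copies each, with flanks. Look for shared boundaries, a 3' hairpin and Rep/helicase hits, though nonautonomous families lack the latter. Drop or relabel plain satellites, host genes and other TEs, then remask. If many remain ambiguous, RepeatModeler2 gives an independent opinion.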